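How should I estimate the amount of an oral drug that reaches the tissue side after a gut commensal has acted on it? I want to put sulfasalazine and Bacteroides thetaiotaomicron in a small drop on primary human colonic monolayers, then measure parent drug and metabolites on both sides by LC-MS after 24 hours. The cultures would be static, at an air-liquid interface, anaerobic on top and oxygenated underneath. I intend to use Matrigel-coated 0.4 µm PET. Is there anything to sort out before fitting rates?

Your basal concentrations arise from bacterial conversion followed by passage across whatever epithelium remains. If cells detach, leakage will look like absorption.

On your intended membrane, primary colonic sheets look healthy in air but develop damaged patches under anaerobic gas. A day with even Lactobacillus rhamnosus GG leaves many cells dead and few attached. Start instead with 8 µm PET bearing an anchored, dried collagen I film, which keeps the sheet intact through that exposure.

You might ask why it works. The film may soften the surface and spread nutrients between pores, or anchored collagen may just grip cells better whatever the pore size. Your choice does not depend on which is right.

To make it, give 8 µm PET (100,000 pores/cm²) 5 minutes of plasma and an hour in 5% aqueous 3-aminopropyltriethoxysilane. Wash, treat with 1% glutaraldehyde for 30 minutes, and air-dry. In a 12 mm mold, gel 200 µL of neutralized 1 mg/mL collagen I on it at 37 °C for 30 minutes. Unmold, dry for at least 5 hours at 40 °C, and rinse in water. Mount on an oxygen-impermeable insert, disinfect, rinse, and coat with 1% Matrigel.

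Culture for six days submerged and four at the aerobic interface. For all interface stages, use Advanced DMEM/F12-based medium containing 33 ng/mL vasoactive intestinal peptide and Wnt/R-spondin/noggin conditioned medium giving 20 ng/mL Wnt-3a. Add 1,000 colony-forming units in 100 µL, plug the insert inside an anaerobic chamber, and move it to a normal incubator, keeping the basal side oxygenated. Include bacteria-free drug controls on the same support.

Protection with your Bacteroides and donor needs confirming, so first run both supports through anaerobic culture and 24 hours with it. Compare live-cell coverage over each entire membrane, because a dead-cell percentage omits detached cells. Then fit your rates to one-day cultures on the support that keeps its sheet.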